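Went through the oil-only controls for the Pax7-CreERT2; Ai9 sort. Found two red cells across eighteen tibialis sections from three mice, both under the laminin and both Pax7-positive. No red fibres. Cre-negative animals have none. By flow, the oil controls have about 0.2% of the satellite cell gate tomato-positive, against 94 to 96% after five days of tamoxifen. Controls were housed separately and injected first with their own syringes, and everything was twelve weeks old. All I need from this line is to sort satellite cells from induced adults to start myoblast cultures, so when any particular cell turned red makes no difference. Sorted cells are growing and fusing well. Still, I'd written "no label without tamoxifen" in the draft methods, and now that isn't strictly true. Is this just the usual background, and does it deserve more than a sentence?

Yes, that's the usual background, and a sentence is enough. A little CreERT2 reaches the nucleus without tamoxifen, and Ai9 recombines so readily that it records those rare events. Your red cells are Pax7-positive and beneath the basal lamina, so they're the very cells you want to sort, and their labelling date has no bearing on your cultures.

I'd replace the draft wording with: "In oil-treated controls at twelve weeks of age, approximately 0.2% of cells in the satellite cell gate were tdTomato-positive, compared with 94 to 96% after tamoxifen; tibialis sections from these controls contained two labelled cells, both sublaminar and Pax7-positive, and no labelled fibres (eighteen sections, three mice)."

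Your controls already cover what a reviewer would ask, so make that edit and carry on with the cultures.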